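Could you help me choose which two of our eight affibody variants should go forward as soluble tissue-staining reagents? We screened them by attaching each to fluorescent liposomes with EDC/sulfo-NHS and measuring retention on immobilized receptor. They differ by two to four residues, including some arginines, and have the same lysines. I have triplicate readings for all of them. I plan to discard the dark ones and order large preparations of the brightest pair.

Hold the order, because your best soluble reagent could be among the dark ones. Your screen also selects for coupling well. Even with lysines unchanged, substitutions can erase a working binder's signal, probably by lowering attachment yield or turning its binding surface toward the membrane. The evidence for this is narrow, so check your own panel as follows.

1. Express all eight and their parent with an identical Avi-tag, on a terminus clear of the binding surface.
2. Label with BirA, clear out the free biotin, and check that nearly all the protein shifts with neutravidin on a gel.
3. Divide one preparation of neutravidin liposomes among them. Try 1–4 nM protein with 1 µM lipid first, then choose a common molar loading that does not exceed the peak.
4. Rank them on receptor, and flag any that stick to blocker alone.
5. Measure the leaders uncoupled by SPR or BLI, since liposomes benefit from avidity that your soluble reagent will lack.

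Choose your pair from those last measurements, and reject nothing on the first screen alone.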